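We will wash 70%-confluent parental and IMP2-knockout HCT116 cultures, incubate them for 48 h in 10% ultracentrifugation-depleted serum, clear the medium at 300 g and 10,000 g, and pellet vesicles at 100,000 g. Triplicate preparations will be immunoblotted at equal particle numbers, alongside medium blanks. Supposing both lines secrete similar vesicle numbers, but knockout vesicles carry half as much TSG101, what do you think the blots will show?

Loading equal particle numbers makes the TSG101 band a measure of average content per particle, provided the preparations are similarly pure. Could cell death over 48 h add enough debris to distort that? It would take substantial death, especially if concentrated in one line. These cells still have 10% serum, and HCT116 generally tolerates two days in depleted medium well, even as it reaches confluence. The 300 g and 10,000 g spins also remove detached cells and most apoptotic bodies before the vesicles are pelleted. The small remainder is unlikely to create or conceal a twofold difference.

Residual serum particles should contribute similarly to both counts, because the medium is shared and vesicle output is similar. The blanks will show whether the medium itself contributes any signal.

The blots should show TSG101 at about 45 kDa in both lines, with knockout bands roughly half as intense as parental bands across the three preparations when measured in the linear range, and little or nothing in the blanks.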